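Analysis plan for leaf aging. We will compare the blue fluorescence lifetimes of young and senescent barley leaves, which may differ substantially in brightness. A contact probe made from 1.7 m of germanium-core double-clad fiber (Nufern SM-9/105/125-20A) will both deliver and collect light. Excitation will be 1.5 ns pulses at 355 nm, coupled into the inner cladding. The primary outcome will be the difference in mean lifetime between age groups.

Each recording will combine two emissions: the fiber's own glow, which arrives first, and leaf fluorescence, delayed about 17 ns by travel to the tip and back. In our view, the glow originates mostly where the laser enters the fiber. Filters cannot remove the part that shares the leaf's spectrum, and averaging both pulses would give dimmer leaves falsely shorter lifetimes, imitating an age effect.

Before collection, we will record saline and the faintest leaves through the assembled probe, in all channels at operating power. We will require an unsaturated blank that settles to baseline before leaf emission starts. Overlap will prompt a longer fiber, followed by blank subtraction if necessary.

The analysis window will begin in the trough between pulses and cover the leaf signal's full rise and decay. Within it, we will calculate τ = ΣtI(t)/ΣI(t) − t₀, where I is signal above baseline and t₀ is the instrument response's mean arrival time, including fiber transit. The age comparison will use these windowed lifetimes.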